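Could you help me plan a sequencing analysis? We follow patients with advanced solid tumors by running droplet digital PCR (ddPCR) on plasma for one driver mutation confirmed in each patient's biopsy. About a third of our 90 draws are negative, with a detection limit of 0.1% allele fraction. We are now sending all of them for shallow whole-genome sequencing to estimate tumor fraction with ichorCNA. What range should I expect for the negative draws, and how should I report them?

Prepare for anything from zero to tens of percent. Doubling the detection limit suggests a ceiling of 0.2%, but ddPCR examines one locus, and plasma lacking that mutation can still show substantial tumor signal elsewhere.

Your first job is to find out what ichorCNA reports when little tumor is present. Some datasets level off near 5%, even at 6× coverage with low-purity settings, while many drop below 3% or to zero.

1. Process healthy plasma excluded from your reference panel alongside patient plasma independently known to have low burden. You need both, because donors alone can understate the floor.
2. Correlate ichorCNA with ddPCR within each quartile of positive allele fractions. Where estimates stop falling with allele fraction, report them as unquantifiable.
3. Report negative draws well above that floor as plausibly containing tumor DNA. Check their gains and losses against the biopsy and neighboring draws, and review the clinical course.
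4. Report zeros as "not detected," since tumor DNA may remain.

How often ddPCR truly misses is uncertain, so investigate each discordant draw individually.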